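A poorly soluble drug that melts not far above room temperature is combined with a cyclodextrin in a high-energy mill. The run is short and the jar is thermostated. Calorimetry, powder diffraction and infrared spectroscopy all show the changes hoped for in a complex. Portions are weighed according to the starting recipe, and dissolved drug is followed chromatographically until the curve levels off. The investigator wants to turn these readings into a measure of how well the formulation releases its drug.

Begin with what sets the height of the curve. Let w be the portion mass, N the recipe's drug fraction, A the actual fraction of intact drug, and f the share of that drug which dissolves. The vessel receives wA, but the usual calculation divides by wN. Thus:

Apparent fraction dissolved = f × A/N.

This equals f only if processing preserved the content. A thermostat cannot ensure that, because it controls bulk temperature while collisions heat and shear tiny regions. A susceptible drug may lose something like two-fifths, making complete dissolution resemble a stall near 60%. Support for that magnitude is limited, and it cannot serve as a correction factor.

Nor can the solid-state results separate f from A/N. Vanished crystallinity and shifted bands can accompany decomposition as well as inclusion. With two unknowns in one equation, an independent content assay is essential.

First, extract several fresh portions and quantify intact drug by HPLC, treating an unmilled mixture identically to verify extraction. Drug found divided by powder taken gives A. Recovery is A/N, with both on the same moisture basis.

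Second, investigate any deficit. Longer extraction reveals drug that was missed, and rinsing the balls and jar reveals drug left behind. An unexplained remainder suggests degradation.

Third, divide the existing dissolved masses by wA to obtain f. For future tests at dose D, weigh w = D/A. Using N is acceptable once the assay agrees with it.

Fourth, assay the undissolved residue. Together with the dissolved drug, it should account for wA.

Finally, if recovery is poor, revise the preparation, since larger portions carry extra cyclodextrin and any degradants. Judge spray-drying and freeze-drying by the same assay. Where a mill must be used, follow content and crystallinity through a gentler run, looking for a time when the crystals are gone and the drug remains.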